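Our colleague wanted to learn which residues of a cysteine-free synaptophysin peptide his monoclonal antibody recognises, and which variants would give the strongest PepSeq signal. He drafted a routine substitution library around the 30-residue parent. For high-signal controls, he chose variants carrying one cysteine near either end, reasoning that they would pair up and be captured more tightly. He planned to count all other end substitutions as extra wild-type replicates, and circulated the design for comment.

Both sets of controls should change. In PepSeq, a lone cysteine tends to reduce enrichment even far from the epitope, so his intended high controls will probably score below the parent. The other end variants cannot stand in for wild type either. Any one may score much higher or lower, and the amino acid introduced does not predict which.

He should first find the epitope with overlapping peptides and narrow it by trimming from each end, restoring the length at the opposite end with alanine, glycine, serine and threonine. Next, he should run all 19 replacements at every position in triplicate, including the true parent, many nonbinding peptides and buffer-only controls.

For scoring, he should express counts as reads per million, bin peptides by their buffer-only abundance, and subtract each peptide's control mean. Z is that value minus the bin mean, divided by the bin standard deviation, with both statistics taken from the bin's 95% highest-density interval.

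The most important step is then to sort flanking variants by the residue introduced and view them against the wild-type range. The median of cysteine-variant Z divided by wild-type Z gives his cysteine penalty. Scatter among the remaining variants tells him how far a score can move with the epitope untouched.

Only then should he assign critical positions. With a strongly enriched parent, a workable requirement is that at least 12 of the 19 replacements give mean Z below 5. A drop with cysteine alone is never enough. The positions should fall within his trimmed epitope, and any important claim of tighter binding needs an independent measurement such as surface plasmon resonance.

Support for the cysteine effect is limited, so he should rely on his own estimate of its size. Disulfides might explain it, but that is untested, and the effect is not established under reducing conditions.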